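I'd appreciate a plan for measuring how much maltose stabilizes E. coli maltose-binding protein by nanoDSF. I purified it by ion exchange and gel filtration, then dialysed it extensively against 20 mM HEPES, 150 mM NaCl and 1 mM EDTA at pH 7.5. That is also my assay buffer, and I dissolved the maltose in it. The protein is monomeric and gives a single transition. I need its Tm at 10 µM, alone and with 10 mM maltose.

You can melt this stock directly and take the ordinary difference between the two conditions.

Extra preparation is needed when a protein may have collected stray metal, such as zinc, from reagents, equipment or the ligand stock. Metal that binds the folded state can raise Tm even in a protein with no known metal site, and the check is to compare Chelex-treated and untreated material. Your protein, however, was dialysed into 1 mM EDTA and will be measured in it, and your maltose is in the same buffer. That large excess of chelator already sequesters exchangeable trace metal, so a resin step is unnecessary.

1. Spin the protein to remove particles, and measure its concentration against a dialysis buffer blank.
2. Prepare 20 µM protein and 20 mM maltose in that buffer, and confirm that their pH values agree.
3. Mix equal volumes to obtain 10 µM protein with 10 mM maltose. For the baseline, mix the protein with an equal volume of buffer. Prepare each condition three times.
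4. Let all samples stand for the same time, about 15 minutes at room temperature, and load the capillaries without bubbles.
5. Run them together from 20 to 95 °C at 1 °C per minute. Matching the ramp matters because apparent Tm can depend on heating rate.
6. Locate each transition from the first derivative of the 350/330 nm fluorescence ratio. Inspect the individual wavelengths too, along with scattering if available, for signs of aggregation.
7. Calculate the shift as mean Tm(with maltose) − mean Tm(alone), and compare it with the replicate scatter.
8. Report both temperatures, the shift and their uncertainties, together with the concentrations, ramp rate and full buffer composition.

An increase clearly beyond the scatter can be read in the usual way, as evidence that maltose binds and stabilizes the folded protein.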